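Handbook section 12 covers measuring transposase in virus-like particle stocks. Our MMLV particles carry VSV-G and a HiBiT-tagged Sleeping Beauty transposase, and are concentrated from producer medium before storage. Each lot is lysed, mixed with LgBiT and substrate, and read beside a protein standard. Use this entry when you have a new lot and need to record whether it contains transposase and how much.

The light comes from tagged transposase and potentially from the particles themselves, a contribution that buffer and untransfected medium miss.

1. Prepare three matched lots with untagged transposase to reveal this background.
2. Measure p30, because particle inputs differ.
3. Read all lots together within the linear range, and subtract buffer.
4. Calculate tagged − untagged × (tagged p30/untagged p30) to isolate the tag's signal.
5. Quantify only results exceeding three standard deviations of the untagged lots at that input. Record others as undetected above particle background, since particles alone could explain them.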